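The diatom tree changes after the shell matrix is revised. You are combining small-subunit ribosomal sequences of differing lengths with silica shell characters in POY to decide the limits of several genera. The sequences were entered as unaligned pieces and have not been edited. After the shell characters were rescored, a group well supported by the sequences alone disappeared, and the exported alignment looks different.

Most people first try other gap costs or a longer search. Neither removes the cause, which is that POY can realign bases around whichever tree the shells favor, masking molecular conflict even at equal costs.

Restrict that freedom instead. Match the sequences to secondary-structure templates, fold unclear parts with RNAalifold, and look for compensatory changes to verify stems. Enter everything that aligns reliably across all taxa through the prealigned option, counting gaps as a fifth state. Give each uncertain loop or slipped stem a separate unaligned fragment, keeping a variable stem tip with its loop. Separate alternative structures so that unrelated helices cannot be matched. Record helix presence once, and drop bases of novel helices that have no counterpart.

Rerun with equal costs and a morphological weight of one, using each shell matrix in turn. Compare both trees with those from fixed sites alone and from all sequences. This fix rests on slender evidence, and agreement shows only stability. Shell characters can still influence the free regions, and mistakes in the fixed ones stay locked in.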